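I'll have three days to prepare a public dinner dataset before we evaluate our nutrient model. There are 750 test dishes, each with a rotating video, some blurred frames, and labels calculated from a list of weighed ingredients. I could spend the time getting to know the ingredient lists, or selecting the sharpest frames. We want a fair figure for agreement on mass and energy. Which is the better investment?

The two jobs lie on opposite sides of the subtraction, and the reference side is a sum of logged numbers. A poor input usually yields a prediction that is wrong but still ordinary. A logging mistake has no such ceiling, and its contribution to variance grows with its square.

A blurred stew will still look like one serving. A stew listed 6 kg too heavy would, by itself, push a 45 g standard deviation to about 220 g across these dishes. I could polish every frame and still report limits five times too wide. Discarding bad test frames is likely to buy a few percentage points at most.

The ingredient lists get my three days, as a proper audit with the predictions unseen. First I'll summarise each target and flag servings that couldn't physically exist. Next I'll check ingredients against typical portions and stated totals, even where the dish mass seems reasonable. Last come the videos of flagged dishes, with corrections only where there's independent evidence, nutrients recomputed, and hopeless records excluded and listed.

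If nothing turns up, one evaluation will do. Otherwise I'll score one set of predictions twice and present published-label and corrected-label results, saying how many dishes differ.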